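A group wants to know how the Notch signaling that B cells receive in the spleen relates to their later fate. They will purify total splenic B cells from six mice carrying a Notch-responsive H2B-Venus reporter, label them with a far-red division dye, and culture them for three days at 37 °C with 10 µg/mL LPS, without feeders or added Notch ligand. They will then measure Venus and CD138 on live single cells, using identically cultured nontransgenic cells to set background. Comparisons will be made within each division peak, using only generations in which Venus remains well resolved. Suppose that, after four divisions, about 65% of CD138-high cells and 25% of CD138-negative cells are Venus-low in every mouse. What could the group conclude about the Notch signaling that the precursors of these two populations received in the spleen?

H2B-Venus is long-lived in chromatin, so it can carry a record of signaling after a cell leaves the spleen. Division dilutes that record, and plasmablasts tend to have divided extensively, but comparing within one dye peak largely removes this explanation. The nontransgenic cells and the restriction to resolved generations deal with background. Plasma cells present at isolation are unlikely to divide four times, and agreement across six mice makes chance a poor explanation.

Does equal division mean that final brightness preserves the starting order? It does if both populations make and lose Venus similarly in culture. Yet four divisions leave only about a sixteenth of the inherited protein, so modest new synthesis could rival it. The reporter remains functional throughout. Omitting feeders and ligand removes the obvious stimulus, but it does not exclude basal transcription or signaling between clustered, activated B cells.

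This matters because the populations being compared have become very different cells. Plasmablast differentiation shuts down much of the B cell transcriptional program and reorganizes chromatin and protein turnover. If CD138-negative blasts keep making some Venus while plasmablasts stop, or if plasmablasts replace the tagged histone faster, identical precursors could yield 65% and 25% Venus-low cells. That would recur in every mouse, and nontransgenic controls could not reveal it.

The direction of the result adds to my doubt. Total splenic B cells include marginal zone cells, which depend on Notch2 and become plasmablasts especially readily with LPS. A faithfully inherited signal would lead me to expect brighter cells among their CD138-high descendants. The opposite is possible, but I would need evidence about the starting cells to believe it.

I would conclude only that CD138-high cells contain less Venus at the same division number. I am confident that this leaves their splenic signaling unresolved, though unsure which process produces the difference. To connect history with fate, the group should sort Venus-high and Venus-low cells at isolation, separately within follicular and marginal zone populations, and then compare their differentiation.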